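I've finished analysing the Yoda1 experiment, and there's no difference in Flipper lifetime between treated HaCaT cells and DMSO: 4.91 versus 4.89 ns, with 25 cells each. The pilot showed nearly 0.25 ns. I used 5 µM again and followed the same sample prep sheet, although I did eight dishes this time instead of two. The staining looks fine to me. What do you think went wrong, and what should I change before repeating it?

My first suspect is timing, since that is what usually changes between two dishes and eight. If you stained or dosed them together, most waited longer than in the pilot. Piezo1 responds to Yoda1 within seconds to minutes, so any membrane change may have faded, while Flipper gradually internalises even when staining looks fine. Plot each cell's lifetime against its file timestamp, marked by dish and treatment. A gap in the earliest dishes that later closes would support this, and the fix is to stagger staining and dosing.

Next is the Yoda1 itself. It is poorly soluble in water, so a working dilution left standing through eight dishes can precipitate or stick to plastic. Use a fresh DMSO aliquot and dilute it into warm medium just before each addition, with matched DMSO at about 0.1%.

The pilot may also have overestimated the effect. With one dish per condition, 0.25 ns could be a difference in temperature or confluence, and your new result could be right. Compare the control dish means from this run: if they differ by anything near 0.2 ns, the pilot is weak evidence. Match seeding density and days in culture too, since HaCaT cells start to differentiate when crowded.

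Before the full repeat, test 5 µM Yoda1 on a spare dish loaded with Fluo-4, in medium containing calcium. You should see a rise within a minute or two. If not, replace the stock, then try earlier passage cells.

Then image the same Flipper-stained cells before addition and at about 2, 5, 15 and 30 minutes, including the pilot's interval, and choose one time point. Run that with a baseline for every dish, alternating Yoda1 and DMSO at a steady temperature, on three separate days. Analyse only plasma membrane and compare changes per dish, since cells sharing a dish aren't independent. If calcium rises but lifetime stays flat, I would accept that Yoda1 has little effect on Flipper under these conditions.

If the response is too brief to image enough cells, try staining live and fixing each dish at the peak (4% paraformaldehyde, 15 minutes, room temperature), since relative lifetime differences can survive fixation. Compare only with identically fixed DMSO dishes. This may not hold for Yoda1 in HaCaT cells, so check it against your live time course, and confirm that cells fixed while swollen in half-strength PBS read higher than those fixed in full-strength PBS.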